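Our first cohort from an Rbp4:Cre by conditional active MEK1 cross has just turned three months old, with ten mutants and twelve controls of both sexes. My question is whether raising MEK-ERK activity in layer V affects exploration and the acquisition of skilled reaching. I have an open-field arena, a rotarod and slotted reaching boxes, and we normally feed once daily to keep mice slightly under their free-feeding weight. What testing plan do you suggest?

Rbp4:Cre recombines in liver too, so expect your mutants to have enlarged livers. Your normal feeding regime could sicken or kill them even at acceptable weights. Confirm recombination and liver-to-body weight ratios in a few spare animals first.

Keep food freely available, removing it from all mice for only 2-4 hours ahead of each day's single 5-minute reaching session. Prepare them with at least seven days of sucrose pellets in their cages, two days of getting used to the box, and two of shaping. Train those that make 20 or more shaping reaches for five days, scoring the fraction of attempts that succeed and comparing attempts and exclusions between genotypes.

Try 2 hours first, and pilot the females separately because the schedule is unproven in them. Assess condition daily, halt fasting and seek veterinary care for illness, and necropsy any deaths.

If mutants explore less, name liver pathology as a possible, unconfirmed explanation. Normal rotarod performance would argue against gross incoordination, but implicating layer V would take activation confined to the brain.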